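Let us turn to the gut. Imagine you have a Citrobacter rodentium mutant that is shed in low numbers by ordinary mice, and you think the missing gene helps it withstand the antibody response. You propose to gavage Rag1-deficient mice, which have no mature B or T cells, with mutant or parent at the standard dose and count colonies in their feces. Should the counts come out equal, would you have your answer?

You would have equal counts at one dose, which is less than you need. The inoculum that uncovers a weak colonizer in normal animals can disguise it in immunodeficient ones.

The warning comes from Lyme spirochetes missing the adhesins DbpA and DbpB. In SCID mice, they keep up with their parent at about ten thousand organisms and slip behind at about a thousand, though that observation is no firmer than anecdote. Whether a gut bacterium in Rag1-deficient mice does likewise is something you must test.

So set up four small groups of those mice. Give the parent and the mutant each at your standard dose and at a tenth of it, and count on your usual sampling day. You are looking for consistent infection by the parent and distinctly less mutant.

A gap at both doses lets you keep the standard one. With no gap at either, approach the parent's infectious threshold before invoking antibodies. With a gap only at the lower dose, use that dose, and conclude that the gene matters even without adaptive immunity.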